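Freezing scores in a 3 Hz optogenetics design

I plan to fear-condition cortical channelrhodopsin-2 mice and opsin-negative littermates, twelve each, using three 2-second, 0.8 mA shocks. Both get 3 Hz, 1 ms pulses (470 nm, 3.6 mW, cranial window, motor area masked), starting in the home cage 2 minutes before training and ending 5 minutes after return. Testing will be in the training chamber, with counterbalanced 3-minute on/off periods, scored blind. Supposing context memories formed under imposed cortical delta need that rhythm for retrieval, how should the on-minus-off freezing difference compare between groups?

The on-minus-off difference should be clearly positive in the channelrhodopsin mice and near zero in their littermates. The former encoded the context under imposed delta and should retrieve it well only when that rhythm returns. The latter encoded it normally and should freeze well in both periods.

Could stimulation instead act as a shock cue, or simply stop movement? Visible flicker and any heating are shared by both groups, and heating should be negligible at an average power of about 0.01 mW. The evoked cortical activity is unique to the opsin group, but it starts in the home cage and continues for five shock-free minutes afterwards, making it a poor predictor of shock compared with the chamber. Direct arrest is unlikely with the motor area masked, and would be apparent during stimulation before the first shock.

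Neither is likely to overturn the prediction. Expect a group-by-light interaction, with channelrhodopsin mice freezing little with the light off and recovering towards control levels with it on, while littermates stay high throughout.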